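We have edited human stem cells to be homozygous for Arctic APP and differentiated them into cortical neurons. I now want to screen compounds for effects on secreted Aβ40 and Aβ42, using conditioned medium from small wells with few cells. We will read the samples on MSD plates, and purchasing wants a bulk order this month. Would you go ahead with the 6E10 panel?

Try one plate each of 6E10 and 4G8 first. Arctic leaves the 6E10 epitope intact and alters that of 4G8, but this cannot predict sensitivity. For young Arctic mouse brain, the little evidence available points to 4G8, and your medium needs its own test.

Run matching dilutions of pooled conditioned medium, with standards in equally diluted fresh medium. Checking each peptide separately, buy the panel that quantifies the most dilute samples with good linearity and spike recovery. Score compounds as percentages of vehicle, because even the more sensitive panel may underestimate mutant peptide.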